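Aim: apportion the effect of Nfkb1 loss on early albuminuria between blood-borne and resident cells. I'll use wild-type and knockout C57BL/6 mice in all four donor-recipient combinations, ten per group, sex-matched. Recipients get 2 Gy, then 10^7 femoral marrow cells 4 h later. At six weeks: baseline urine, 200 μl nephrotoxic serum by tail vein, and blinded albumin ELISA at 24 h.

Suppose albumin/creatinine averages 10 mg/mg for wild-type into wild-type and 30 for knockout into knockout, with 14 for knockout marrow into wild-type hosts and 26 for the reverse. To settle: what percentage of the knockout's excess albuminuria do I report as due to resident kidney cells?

Marrow chimeras separate the two compartments only if donor cells replace the host's blood system. In C57BL/6 mice that takes roughly 10 Gy. After 2 Gy, many host stem cells survive, so at six weeks many, probably most, leukocytes will still be host-type.

I therefore can't report the apparent (26 − 10)/(30 − 10) = 80%, or any other percentage. An entirely blood-borne effect with 20% donor replacement could also give 14 and 26.

I'll repeat with two 5 Gy doses and CD45.1/CD45.2 marking, confirming at least 90% donor leukocytes, including neutrophils, before giving serum. The host share can then be assigned to radioresistant cells, including those of the kidney.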